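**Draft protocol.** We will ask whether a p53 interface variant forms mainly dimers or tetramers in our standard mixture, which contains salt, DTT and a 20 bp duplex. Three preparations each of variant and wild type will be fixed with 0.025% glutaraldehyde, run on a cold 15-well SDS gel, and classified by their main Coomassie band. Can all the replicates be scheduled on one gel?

**Comments.** Reading these bands as protein treats a denaturing step as having removed everything else, yet tightly held material often survives such steps. A dye coupled to replicated DNA, for example, can stay bright through a bleach that clears antibody dyes. Mildly fixed p53 does retain short duplexes in cold SDS gels, so your bands may well contain DNA.

However, each duplex adds only about 12 kDa, while dimer and tetramer lie roughly 100 kDa or more apart. Retained DNA cannot move a band between your categories, so no extra lanes or nuclease treatment are needed, and one gel suffices.

1. Fix all six reactions for 20 minutes.
2. Run them together beside a size marker.
3. Stain, and score each variant lane against the wild-type tetramer near 260 kDa.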